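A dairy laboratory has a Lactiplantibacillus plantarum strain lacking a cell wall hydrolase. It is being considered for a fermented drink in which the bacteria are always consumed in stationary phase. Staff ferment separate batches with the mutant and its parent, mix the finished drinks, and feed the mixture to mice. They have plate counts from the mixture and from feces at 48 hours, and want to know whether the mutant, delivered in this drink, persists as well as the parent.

Question 1: What should be calculated first?

Divide each mouse's fecal mutant-to-parent ratio by the drink's plated ratio, then take the geometric mean. A value close to one, with a tight interval, indicates similar persistence.

Question 2: When could such a value mislead?

It could mislead when judging the gene's overall importance, because resting cultures can conceal envelope defects that growing cells would show.

Question 3: Are growing cultures needed here?

No. The drink always delivers stationary cells, so the test matches its use. Report the result for stationary-phase dosing at 48 hours.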